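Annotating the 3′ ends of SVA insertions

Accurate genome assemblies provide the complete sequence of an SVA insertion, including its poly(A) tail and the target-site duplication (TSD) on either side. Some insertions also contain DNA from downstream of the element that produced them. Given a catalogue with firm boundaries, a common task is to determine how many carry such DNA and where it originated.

A quick count of uniquely mapping segments of at least 30 bp will be too low. Genuine transductions extend down to roughly 9 bp, often comprising only the parental TSD. Longer ones may align in several places because related insertions carry the same DNA.

Begin by comparing each insertion with its subfamily consensus and collecting non-SVA sequence of any length before the downstream TSD. Disregard poly(A), including isolated substitutions. Neither an internal tail nor a second polyadenylation signal is required. Avoid repeat masking, since half or more of transductions contain repeats.

Short segments are verified locally. Select plausible parents by subfamily and shared variants, and accept a segment that reproduces the sequence immediately following a parent's tail, starting at its TSD. For k bases and N candidates, expect about N/4^k chance matches. This understates the risk for A-rich segments, so unrelated SVA flanks should also be tested.

Long segments are traced by elimination. Hits followed by poly(A), or bracketed together with an SVA by one TSD pair, are probably copies. The origin lacks these marks and usually exists in chimpanzee. Report the frequency with and without short calls.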